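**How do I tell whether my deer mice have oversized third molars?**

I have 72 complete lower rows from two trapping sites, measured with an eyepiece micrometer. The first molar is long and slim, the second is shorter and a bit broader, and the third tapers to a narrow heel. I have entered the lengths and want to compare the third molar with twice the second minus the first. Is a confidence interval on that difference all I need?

**Best answer**

Your second molar is shorter than the first but broader, and your third is narrow. That combination can make a third molar look too large by length and too small by area. The broad M2 pushes up the area predicted by the inhibitory cascade, while the narrow M3 pulls down the area you observe. Reversal has been documented too narrowly to promise it in your mice, but lengths alone cannot reveal it.

Switching to area would not settle things. The model originally used area, length may be less genetically bound up with body size, and there is no established winner. Carry both all the way through.

1. Record maximum mesiodistal length and buccolingual width more than once per tooth, and take their product as area. You can add traced areas for those tapering crowns, but keep length. Tracing is untested as a cure for the mismatch.
2. Compare your sites and sexes before combining them. Unless some mice never form third molars, a coefficient of variation beyond about 15% in a ratio is a rough sign of a mixed sample.
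3. Using exactly the same mice for both measures, find D = (M3 − 2M2 + M1)/M1 for every row. Bootstrap a 95% interval for each mean. Positive D means oversized.
4. For each measure, fit M3/M1 against M2/M1 by reduced major axis. The expected slope is 2 and the intercept is −1.
5. Closeness to the line does not show variation along it. With at least 40–50 poolable rows, test these for both measures, accounting for measurement error:
   - Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)
   - Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)
   - Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)
6. Report one direction for length and one for area. Say simply "oversized" only if both intervals are above zero. If they disagree, inspect the width ratios before invoking development.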